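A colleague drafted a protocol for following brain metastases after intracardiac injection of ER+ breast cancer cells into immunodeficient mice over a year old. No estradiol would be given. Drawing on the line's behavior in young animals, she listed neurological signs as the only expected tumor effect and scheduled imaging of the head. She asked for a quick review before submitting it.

Most people would start by borrowing expectations from young mice, as she did. However, an aged host can support metastases throughout the body without estradiol, even with its ovaries removed. A line's hormone requirement can change with the animal carrying it.

She should plan for extracranial disease in most or all mice, image the body separately from the head, and add humane endpoints for systemic burden, which may arrive before her brain readout. Few lines have been examined this way, so she should first pilot hers at the intended age.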